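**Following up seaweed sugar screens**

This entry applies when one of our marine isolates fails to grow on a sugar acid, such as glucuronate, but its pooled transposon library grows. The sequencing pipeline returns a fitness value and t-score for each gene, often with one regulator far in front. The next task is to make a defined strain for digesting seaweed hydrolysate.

Most people would delete the leading regulator and stop. However, even marginal growth gives huge enrichment among nongrowers, and single insertions cannot test combinations.

1. Screen related sugars, both well and poorly used, and a control carbon source, because a second repressor may stand out elsewhere.
2. Keep regulators with target fitness above 1 and t above 4. Favor those strong on relatives but not the control, which suggests specificity.
3. Seek neighboring, negatively scoring catabolic operons, since these are likely targets. Map them on sugars the parent uses, where scores are clearer, and choose a partner covering complementary steps.
4. **Build both in-frame singles and the double immediately.** A necessary partner may do nothing when deleted alone.
5. Compare replicated lag, rate and final density with the parent on each sugar, because deletions can carry trade-offs. Keep a single that matches the double.
6. Measure each sugar's depletion in hydrolysate too, since mixtures can cross-induce enzymes.

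This practice requires an existing, repressed pathway and rests on little evidence, so never skip step 5.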